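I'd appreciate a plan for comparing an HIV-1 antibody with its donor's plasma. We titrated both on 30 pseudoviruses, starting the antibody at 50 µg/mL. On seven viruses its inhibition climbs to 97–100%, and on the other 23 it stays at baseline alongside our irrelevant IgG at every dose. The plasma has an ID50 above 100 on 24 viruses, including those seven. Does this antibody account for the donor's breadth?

Most people would begin by setting antibody IC50 beside plasma ID50, and that is the right analysis here. It misleads when an antibody neutralizes only a fraction of each virus population, leaving curves that flatten near or below 50% and get scored as resistant. Your curves either rise to essentially full inhibition or never leave baseline, so a lower cutoff has no hidden activity to recover.

Fit the seven responding curves with your usual logistic model and read off the concentration giving 50% inhibition. Record the others as greater than 50 µg/mL. Make a two-by-two table of antibody and plasma calls, and report breadth at IC50 and IC80 with each virus's maximum inhibition. You can also calculate Spearman's correlation between IC50 and ID50, tying resistant viruses at the weakest rank, though with so many ties the table will be more informative.

The antibody misses 17 of the 24 plasma-sensitive viruses, so it does not account for most of the breadth. It may contribute on the seven it covers, which you can test with existing epitope mutants. Keep searching this donor for antibodies that cover the remainder.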